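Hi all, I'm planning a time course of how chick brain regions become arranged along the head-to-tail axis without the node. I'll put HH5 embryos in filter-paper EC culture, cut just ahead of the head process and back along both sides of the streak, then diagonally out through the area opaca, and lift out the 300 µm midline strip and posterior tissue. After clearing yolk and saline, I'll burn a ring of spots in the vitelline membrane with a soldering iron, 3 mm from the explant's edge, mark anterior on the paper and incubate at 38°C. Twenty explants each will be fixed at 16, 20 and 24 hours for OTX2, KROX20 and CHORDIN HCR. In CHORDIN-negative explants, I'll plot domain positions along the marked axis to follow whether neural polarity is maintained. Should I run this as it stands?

The first worry is leftover or regenerated organiser tissue. Your cut removes the node and head process, and CHORDIN screening should catch a substantial remnant, although it cannot exclude earlier transient expression. The tissue has also seen node signals before HH5, but that is fine for a question about maintaining polarity. The timing looks reasonable too, since intact embryos would typically have KROX20 stripes within your window, and three time points allow for some delay.

I'm less comfortable with the mark on the paper. In ordinary EC culture it is a good reference because the blastoderm is a complete sheet, held under roughly balanced tension, with a visible midline to confirm its orientation. Your cuts remove both the balance and the midline. The explant keeps an arc of area opaca whose edge can crawl on the vitelline membrane, while its cut edges are free to retract or heal together. It could therefore travel, turn or curl round while the paper stays still.

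Would the burns prevent that? They should limit outward spreading, but they are 3 mm away and don't anchor the tissue. At a typical edge speed of a few hundred micrometres per hour, the explant could reach them before your first fixation, and uneven contact might itself turn it. I don't know that it will rotate, but your fixed samples couldn't tell you. A normally patterned explant that had swung round would score as having shifted or reversed polarity. Twenty per time point wouldn't help, since variable turning would look like progressive loss of order. Nor can OTX2 and KROX20 supply the orientation, because their arrangement is the result you are testing.

I would run it with the axis recorded in the tissue itself. At surgery, put small spots of two distinguishable lipophilic dyes at the anterior and posterior ends of the retained prospective neural plate. Photograph each explant then and just before fixation, since HCR processing can strip the dye, and plot the domains against those labels. I'm confident the paper mark alone can't support the polarity claim, though I can't predict how much the explants will move.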